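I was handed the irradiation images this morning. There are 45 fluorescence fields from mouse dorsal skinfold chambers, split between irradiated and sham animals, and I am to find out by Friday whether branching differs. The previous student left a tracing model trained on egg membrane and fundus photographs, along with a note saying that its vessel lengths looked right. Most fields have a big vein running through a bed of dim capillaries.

My instinct is to worry about the dim capillaries, but the big veins need attention first. This model may read one thick vessel as many interconnected thin ones and count the same fork repeatedly. That would barely change length, so neither the note nor a handsome overlay reassures me. Counts could be something like ten times mine, though the support for that number is too weak for rescaling.

I will fix a capillary rule, choose the widest-vessel regions and a fine-vessel patch from both groups, and mark junctions myself with the overlay hidden. Then I will follow each vein at high zoom, expecting a single centerline and a single marker at each real fork. I will log false junctions inside vessels, duplicates, artifacts and misses separately.

Next I need automated/manual for those same regions, compared between groups. If irradiation changes vessel diameter, the software could report that as altered branching. Should false junctions prove common or uneven, I will trace everything manually. At about twelve minutes a field, that is nine hours, which fits before Friday.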